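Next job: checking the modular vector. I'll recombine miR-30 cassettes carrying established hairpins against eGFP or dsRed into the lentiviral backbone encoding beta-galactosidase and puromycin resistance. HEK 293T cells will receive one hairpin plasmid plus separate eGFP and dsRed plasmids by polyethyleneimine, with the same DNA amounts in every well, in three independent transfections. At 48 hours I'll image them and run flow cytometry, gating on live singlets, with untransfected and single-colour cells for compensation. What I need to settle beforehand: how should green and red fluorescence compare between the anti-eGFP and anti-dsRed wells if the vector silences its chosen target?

I'll follow the signal from the DNA onward. Polyethyleneimine complexes carry many plasmid copies, so if the DNAs are mixed first, most transfected cells receive all three. The hairpin is processed by Drosha and Dicer and directs cleavage of the matching mRNA. The two reporters have unrelated nucleotide sequences and separate transcripts, so destroying one message leaves the other intact. The backbone's beta-galactosidase and puromycin resistance add no fluorescence.

Could a hairpin plasmid lower fluorescence simply through toxicity or competition for expression machinery? It could, but both wells receive the same backbone and DNA amount, so that burden should be similar. Even if one hairpin were more toxic, it would dim both colours in its well. To mimic targeting, the burden would have to suppress green preferentially in one well and red in the other, which is implausible.

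Next I consider protein that escapes silencing. Both reporters are stable, so anything made before the hairpin takes effect will persist, and cells with little hairpin plasmid will stay bright. However, hairpin and reporters arrive together, so there is no pre-existing pool to clear, and this should leave residual signal without hiding knockdown. DsRed matures more slowly and can contribute some green emission, but 48 hours gives ample red signal, and the single-colour controls handle most of the spillover. Gating on live singlets also retains silenced cells that become dim.

I expect a reciprocal pattern. The anti-eGFP wells should be much less green than the anti-dsRed wells, and the anti-dsRed wells should be much less red than the anti-eGFP wells, with each untargeted colour staying bright. A severalfold reduction is a reasonable rough expectation, and the two hairpins need not be equally potent. I would compare each channel between wells, using mean compensated fluorescence across live singlets. That crossover would demonstrate target-specific silencing by the vector.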